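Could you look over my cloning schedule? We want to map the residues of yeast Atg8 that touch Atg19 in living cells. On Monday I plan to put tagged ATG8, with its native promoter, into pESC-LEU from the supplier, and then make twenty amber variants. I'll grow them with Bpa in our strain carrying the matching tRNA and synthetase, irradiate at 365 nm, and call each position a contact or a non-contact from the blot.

A map made on that schedule could label true contacts as non-contacts. The LEU2 region of pESC-LEU contains a leucine tRNA gene that is reported to make Bpa incorporation much poorer, and all twenty variants would carry it. Spend Monday on the empty vector instead.

1. Find the tRNA gene, which begins 463 nucleotides upstream of the LEU2 start codon and may be unannotated.
2. Confirm that HpaI and SfoI each cut only there. Digest with both, purify the large fragment, and close its blunt ends with ligase.
3. Sequence the new junction and test for growth on medium lacking leucine.
4. Insert ATG8 and make a few variants, including a known contact.
5. Check that full-length protein depends on Bpa, starting at 0.5 mM, and that the control's shifted band needs both Bpa and light. Then make the others.

No fold change has been given for this interference, so keep some stock vector and compare one variant in both backbones. Even after repair, record blanks as "no cross-link detected," since Bpa reaches only about 3 angstroms.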